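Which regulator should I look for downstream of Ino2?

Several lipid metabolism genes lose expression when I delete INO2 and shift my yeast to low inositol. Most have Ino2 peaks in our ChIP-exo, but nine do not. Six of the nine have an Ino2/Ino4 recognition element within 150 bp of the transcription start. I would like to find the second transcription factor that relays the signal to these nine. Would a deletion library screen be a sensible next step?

Hold off on the screen, because six of those genes may need no relay. They depend on Ino2, belong to its pathway and carry a proximal motif, which makes them candidate direct targets even without peaks.

ChIP can leave a sizeable share of bound sites undetected. In yeast, the region around the transcription start can be a blind spot, perhaps because the initiation complex hinders crosslinking or antibody access. How widely that applies is uncertain, so see whether your data also drop independently verified Ino2 sites in that position.

Start with another high-quality Ino2 ChIP dataset from similar conditions. A promoter peak over the element makes that gene likely direct. Another empty track leaves the question open, and you should report it as possibly direct with unconfirmed binding, since the match could be accidental.

Then mutate the elements and measure expression, or test occupancy by UV footprinting, provided the motif has neighbouring pyrimidines. For that, map dimers in irradiated cells and naked DNA, and look for a difference at the element that vanishes without Ino2. Only the three genes with neither peak nor motif currently count as likely indirect.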